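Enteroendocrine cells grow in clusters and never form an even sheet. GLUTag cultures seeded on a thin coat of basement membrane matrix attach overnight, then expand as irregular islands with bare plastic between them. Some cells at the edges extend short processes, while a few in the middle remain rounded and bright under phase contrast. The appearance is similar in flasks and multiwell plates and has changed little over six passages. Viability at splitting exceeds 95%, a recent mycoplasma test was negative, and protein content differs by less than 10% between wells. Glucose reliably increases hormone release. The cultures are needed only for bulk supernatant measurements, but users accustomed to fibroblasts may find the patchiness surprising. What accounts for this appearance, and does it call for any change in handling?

This is normal GLUTag morphology, and no change in handling is needed. The cells adhere to one another and migrate little, so they expand as islands. Short processes reflect their neuroendocrine character, while the occasional bright, rounded cell is usually dividing or crowded.

The viability, consistent protein content and reliable glucose response show that the cultures suit bulk supernatant measurements. Continue splitting at roughly 70 to 80% coverage, or sooner if the islands pile up, without waiting for the gaps to close. A reference photograph in the protocol will show new users what to expect.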